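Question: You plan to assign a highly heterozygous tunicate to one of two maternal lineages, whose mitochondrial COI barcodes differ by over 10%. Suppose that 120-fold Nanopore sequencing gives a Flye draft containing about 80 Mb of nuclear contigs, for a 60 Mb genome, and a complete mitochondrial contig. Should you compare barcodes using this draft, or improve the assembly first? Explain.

Model answer: Sequencing error is no obstacle, because consensus errors at this depth are far rarer than the differences between lineages.

The draft does look like a reconstruction from conflicting inputs, which tends to duplicate some parts and disconnect others. Divergent nuclear alleles do this by forking the assembly graph. For a nuclear reference, an inadequate purge would call for removing reads assigned to redundant allelic contigs, reassembling repeatedly, and selecting the best round.

That problem can only affect an answer that depends on the nuclear contigs. They may well be duplicated and broken here, but the barcode lies on a separate molecule that is already assembled. Rebuilding the chromosomes cannot change its lineage.

Use this draft. Extract COI from the mitochondrial contig, align it with both reference barcodes, and report the match.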